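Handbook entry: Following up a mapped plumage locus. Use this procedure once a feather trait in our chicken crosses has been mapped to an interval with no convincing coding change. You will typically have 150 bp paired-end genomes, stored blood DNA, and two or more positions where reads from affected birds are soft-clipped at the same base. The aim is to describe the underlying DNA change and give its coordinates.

1. List every cluster, with mate and supplementary positions, as a candidate only. Sequence missing from the reference can align to a short repeat at an intact site, producing sharp, carrier-specific clipping. Joining clusters can therefore invent a rearrangement.
2. Search aligned and clipped portions against the genome, because shared repeats or unmatched tails suggest misplacement.
3. **Sequence across every candidate, because this establishes location.** Use long-range PCR from cleanly aligned flanks and long reads, allowing for oversized products. Compare opposite homozygotes, since shorter alleles amplify preferentially. Sites matching the reference in carriers are probably intact.
4. Polish the new allele with short reads and splice it into the reference. Adjust the junctions until carrier reads cross unclipped.
5. **Remap all birds and revisit every cluster.** All should vanish, and noncarriers should show a deletion. Survivors suggest misassembly or another variant.
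6. Genotype from depth and junction reads, watching for intermediate lengths. Fit genotype as a covariate to see whether it absorbs the association. Causality requires functional tests.
7. Check related species before naming the event, because an apparent insertion may be ancestral.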